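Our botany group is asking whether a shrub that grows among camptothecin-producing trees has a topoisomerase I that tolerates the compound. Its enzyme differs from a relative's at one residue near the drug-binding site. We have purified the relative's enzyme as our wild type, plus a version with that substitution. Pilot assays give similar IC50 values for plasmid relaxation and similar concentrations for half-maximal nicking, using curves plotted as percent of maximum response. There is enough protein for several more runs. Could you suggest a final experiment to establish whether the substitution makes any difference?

Design the final experiment to measure how much DNA camptothecin causes each enzyme to nick. Plotting percent of maximum forces a feeble response and a strong one to the same height. The half-maximal concentration, CC50, can stay put or even decrease when most of the response has disappeared. Similar relaxation IC50 values cannot exclude this, as slowing an enzyme and trapping it on cut DNA are different outcomes.

Begin by confirming that the two proteins relax plasmid about equally well without drug, so that a bad purification does not pass for tolerance. Then run at least three side-by-side titrations with identical enzyme and DNA concentrations, raising camptothecin until nicking levels off. Include drug-free lanes for each protein.

Topoisomerase I cuts one strand, so score nicked plasmid. Stop the reactions with SDS, digest with proteinase K, and use an ethidium bromide gel to separate nicked from relaxed, closed circles. Record the nicked band as a percentage of input DNA and keep it in those units.

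Fit the data with cleavage = baseline + A × c^h / (CC50^h + c^h). The drug concentration is c, the Hill slope is h, and A is the height gained above that protein's own drug-free baseline. Subtracting the baseline matters because plasmid stocks already contain some nicks, and the two enzymes may add different amounts unaided.

Your main result is A for the substituted enzyme divided by A for wild type, with an interval from the repeats. A much smaller plateau supports biochemical resistance whatever the midpoint suggests, and a midpoint from an almost flat curve deserves little trust. A clearly higher CC50 also supports resistance. Conclude that the enzyme remains sensitive only when plateau and potency both match. No cutoff has been validated, so present a moderate loss as a partial response.

Experience with this pattern comes from a handful of bacterial type II enzymes, and its frequency in plants is unknown. If you can, check your call in otherwise identical yeast expressing each version, with yeast's own TOP1 removed so that it cannot mask resistance.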